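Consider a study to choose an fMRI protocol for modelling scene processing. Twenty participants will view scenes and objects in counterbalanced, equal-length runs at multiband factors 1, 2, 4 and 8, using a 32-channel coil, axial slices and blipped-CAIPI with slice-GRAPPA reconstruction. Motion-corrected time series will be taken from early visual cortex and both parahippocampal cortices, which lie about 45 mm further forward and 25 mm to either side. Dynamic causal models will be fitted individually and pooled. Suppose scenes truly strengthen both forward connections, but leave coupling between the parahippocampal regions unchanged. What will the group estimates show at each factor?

The signal begins as a scene-related BOLD response in each region. During acquisition it is summed with signals from simultaneously excited slices, and slice-GRAPPA returns most of it to its origin. The remainder lands mainly in the voxels that overlapped it. If those belonged to another modelled region, the copied time course could distort the coupling estimates.

The possible destinations follow from the geometry. With roughly 120–145 mm of coverage, simultaneous slices lie about 60–70 mm apart at factor 2, 30–35 mm at factor 4 and 15–18 mm at factor 8. Blipped-CAIPI shifts them along the phase-encoding axis, normally anterior to posterior. A quarter-field shift is roughly 50 mm, suspiciously close to the 45 mm forward separation. However, aliasing preserves position along the left-right readout axis. Leaked early visual signal therefore lands about 25 mm medial to either parahippocampal region, beyond the reach of ordinary regions of 6–8 mm radius, modest smoothing or motion correction. The two parahippocampal regions are 50 mm apart along that same axis, so they cannot fold onto each other either. Leakage can occur, but it should fall largely outside the extracted time series.

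Reconstruction also amplifies thermal noise, especially at factor 8, and shorter repetition times reduce the signal per image. Against this, equal-length runs supply more images, and regional averaging suppresses thermal noise. With each repetition time correctly specified in the model, these effects should chiefly alter precision and the degree of shrinkage towards the priors. They offer no evident source of scene-specific coupling between hemispheres.

The group estimates should therefore show the same pattern at factors 1, 2, 4 and 8: positive scene modulation of both forward connections, with modulation between the parahippocampal regions near zero. Precision will probably improve at moderate acceleration and level off or worsen at 8, so the protocol can be chosen on that basis.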